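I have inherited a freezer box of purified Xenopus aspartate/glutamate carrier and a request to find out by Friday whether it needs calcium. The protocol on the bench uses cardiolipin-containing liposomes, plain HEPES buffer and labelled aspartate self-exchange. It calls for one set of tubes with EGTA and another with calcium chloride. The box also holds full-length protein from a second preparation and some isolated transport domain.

Rushing this, I could report total calcium dependence for an unregulated carrier. Without salt or divalent cations, these anionic vesicles may stop working, and calcium would simply rescue them. I will reconstitute with magnesium and keep about 1.5 mM free in both sets, allowing for what EGTA binds, with magnesium in the washes too. The isolated transport domain goes through both conditions. If calcium stimulates it similarly, I cannot credit the sensor. Destabilisation is only the likely explanation, so I would test leakage before asserting it.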